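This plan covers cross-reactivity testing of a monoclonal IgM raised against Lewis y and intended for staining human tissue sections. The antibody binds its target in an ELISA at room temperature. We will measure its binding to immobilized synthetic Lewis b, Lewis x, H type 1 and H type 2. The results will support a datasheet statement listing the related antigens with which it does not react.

The unit of analysis will be a pair of conjugates, with the same antigen on polyacrylamide and on human serum albumin. Either alone might conceal a cross-reaction that later appears in tissue. Such carrier effects are only thinly documented, so the pairing will test for them directly.

After documenting each product's structure, spacer and loading, we will coat at roughly 10 µg/ml and titrate the IgM at 4°C and room temperature. Reference antibodies will confirm that antigen is present, though ours may need it displayed differently. Readings will be corrected against the corresponding unconjugated carrier and never averaged across carriers.

We will also stain glycosyltransferase transfectants and empty-vector cells as supporting evidence. Apparent cross-reactions will be challenged with soluble conjugate from about 400 µg/ml, using a non-binding conjugate for comparison.

The datasheet will list every reproducible, specific reaction with its conditions, marking carrier disagreements as presentation-dependent. It will claim no detectable binding only after four negative carrier and temperature combinations with valid controls. A missing conjugate or conflicting cell staining will leave a negative unresolved.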